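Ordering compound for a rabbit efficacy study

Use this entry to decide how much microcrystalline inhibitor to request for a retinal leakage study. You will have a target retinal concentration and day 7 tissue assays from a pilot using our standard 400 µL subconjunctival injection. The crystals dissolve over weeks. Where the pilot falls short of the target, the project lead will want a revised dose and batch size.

1. Hold off scaling up the dose. The same mass injected compactly may give severalfold higher retinal levels, possibly because a wide bleb loses more to conjunctival circulation.

2. Calculate minimum volume as dose/(drug fraction × highest injectable solids concentration). For 600 µg at 50% drug and 80 mg/mL, this is 15 µL.

3. Repeat the pilot at that volume alongside 400 µL, changing only the saline, because support for this effect is limited.

4. Base the dose and order on the better arm, since dilution alone could explain the shortfall.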